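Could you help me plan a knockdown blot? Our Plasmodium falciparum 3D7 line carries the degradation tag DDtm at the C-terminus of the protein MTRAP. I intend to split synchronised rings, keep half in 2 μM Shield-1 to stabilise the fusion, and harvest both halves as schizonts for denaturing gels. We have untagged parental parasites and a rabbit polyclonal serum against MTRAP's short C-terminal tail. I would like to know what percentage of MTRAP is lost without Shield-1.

Get an antibody against MTRAP's middle region or thrombospondin repeats before you harvest. Either detects full-length MTRAP-DDtm on denaturing P. falciparum blots, whereas the tail serum detects native MTRAP and misses the fusion. With the serum alone, you could mistake protein that is present for complete knockdown or failed expression.

1. Prepare two identical blots of parental and Shield-1-treated tagged schizonts. Give one the tail serum and the other the new antibody.
2. Confirm that the serum sees parental MTRAP. On the other blot, find a band confined to the tagged line, at roughly MTRAP's apparent mass plus the tag's.
3. If that band appears on neither blot, make sure the new antibody works, then check integration and expression. If the tagged line has a native-sized band, look for untagged protein or a cleaved tag.
4. Blot your stage-matched treated and untreated cultures with the new antibody. Add dilutions of treated lysate to establish the linear range and detection limit.
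5. Correct the fusion signals for loading. The percentage lost is 100 × [1 − (untreated / treated)], and an unchanged band means the tag has produced no measurable depletion.

The scientist asks, "Why would the serum miss it when the tail is still there? Would a different reason change your plan?"

The expert replies, "One guess is that serum against such a short peptide recognises only a few sites, and the neighbouring tag disrupts them. That is unproven, and binding could be either abolished or merely too faint to see. The plan holds whatever the reason, because the other antibodies do detect this fusion. Use the middle-region antibody and take your percentage from that band."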